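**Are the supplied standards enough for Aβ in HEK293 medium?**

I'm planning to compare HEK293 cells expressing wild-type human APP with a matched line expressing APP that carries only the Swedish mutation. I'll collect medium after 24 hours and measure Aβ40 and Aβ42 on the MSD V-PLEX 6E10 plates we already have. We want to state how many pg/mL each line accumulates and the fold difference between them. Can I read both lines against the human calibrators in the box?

**Best answer**

Yes, those are the appropriate calibrators.

Calibration needs extra attention when the groups make different peptides. App SAA mice, for instance, make humanized Aβ with the Arctic substitution inside the 4G8 epitope, while their wild-type controls make mouse Aβ. The 4G8 kit is nevertheless more sensitive than the 6E10 kit in brain from four-month-old homozygotes, but comparing absolute concentrations between those genotypes calls for a recovery check with each type of peptide.

Your only mutation is Swedish, which sits just before the start of Aβ. It increases β-secretase cleavage and leaves the released peptide unchanged. Both lines therefore secrete ordinary human Aβ40 and Aβ42, matching the standards.

1. Seed equal numbers of cells, with several independent cultures per line, and start the collection in equal volumes of fresh medium.
2. After 24 hours, collect the medium into low-binding tubes, spin out debris, and freeze single-use aliquots at −80°C. Keep some unused medium as a blank.
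3. Lyse the cells and measure total protein. Blot for APP too, since unequal expression would affect how you interpret the difference.
4. Prepare the supplied calibrators as the kit insert directs.
5. Find a dilution that puts each line within the quantifiable range. Expect the Swedish medium to contain several times more Aβ, so it may need further dilution.
6. Run standards, blanks and samples in duplicate, with both lines on the same plate.
7. Fit a four-parameter logistic curve for each peptide and multiply each interpolated value by its dilution factor.
8. Report pg/mL, the amount secreted per milligram of cell protein, and Aβ42/Aβ40. Divide the normalized Swedish mean by the wild-type mean for the fold difference.

Use the plates you have, and read both lines against the supplied human standards.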